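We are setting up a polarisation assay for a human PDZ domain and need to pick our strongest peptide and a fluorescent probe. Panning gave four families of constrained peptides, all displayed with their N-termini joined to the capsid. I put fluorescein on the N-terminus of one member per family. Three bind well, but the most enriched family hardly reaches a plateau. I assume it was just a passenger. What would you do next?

People usually label the end that held the phage and trust the resulting Kd, but that treats a dye and a protein fusion as interchangeable. Fluorescein and its linker may clash with the target or change the peptide's shape, turning nanomolar binding into micromolar binding. Your fourth family may really be weak, but one conjugate cannot establish that.

First, order all four peptides unlabelled and C-terminally labelled, keeping spacers short and everything else identical.

Next, titrate the domain into about 1 nM of both labelled versions, fitting with the quadratic binding equation. Disagreement well outside replicate variation points to the label. The evidence for such effects is too limited to predict which end will work.

Then make the deciding measurement, which is surface plasmon resonance on the unlabelled peptides. Take your strongest peptide from those results, and dismiss the enriched family only if it fails there too.

Finally, choose as your probe a conjugate whose Kd lies within a few-fold of its unlabelled parent's.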